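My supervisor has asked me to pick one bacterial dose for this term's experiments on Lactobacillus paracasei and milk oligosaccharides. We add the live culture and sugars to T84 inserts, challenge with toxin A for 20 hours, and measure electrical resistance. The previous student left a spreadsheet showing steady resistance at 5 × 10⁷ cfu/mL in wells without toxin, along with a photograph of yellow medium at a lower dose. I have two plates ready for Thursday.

Neither record settles it. Too many bacteria can look harmless until toxin arrives, and protective cultures can reach pH 5. Synergy may disappear above 10⁷ cfu/mL, so I will center on 10⁵ and run tenfold steps from 10³ to 10⁸, all challenged, with and without sugars. Adding sugar-only and toxin-only wells lets me pick the dose where the pair's gain in retained resistance most exceeds the two separate gains added together. Support for 10⁵ is thin, so I will repeat the winning dose and its neighbors before committing.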